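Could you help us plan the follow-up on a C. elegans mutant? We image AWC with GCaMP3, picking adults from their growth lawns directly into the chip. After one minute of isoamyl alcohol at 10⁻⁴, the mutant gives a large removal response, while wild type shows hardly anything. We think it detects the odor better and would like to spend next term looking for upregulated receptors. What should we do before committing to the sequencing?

Calling this mutant more sensitive could send you after receptors when what it has lost is control by feeding state. Wild-type adults straight from food can have essentially no AWC removal response, so your flat control is what I would predict. Mutants lacking CMK-1 respond whether fed or starved, and yours might behave similarly. The mechanism is unsettled and other labs' results are mixed, so establish the effect in your hands.

1. Find a working deprivation time. Move wild type to food-free plates and test separate animals at 0, 15, 30, 60 and 120 minutes. Choose the shortest interval giving dependable responses.

2. Run both genotypes fed and starved. This is the decisive comparison. Record the time from leaving food to stimulation, including loading and waiting in the chip, and match it between genotypes.

3. Include recordings without odor. Extended starvation can increase spontaneous transients, although the timing known from larvae cannot set your adult interval.

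4. Collect at least ten animals per condition. Use a fixed baseline window for ΔF/F₀ = (F − F₀)/F₀, and show each removal peak with the mean. Measure buffer-only switches likewise, because taking a maximum turns noise into a positive number.

5. Keep starved wild type in every session. Their response confirms that the indicator and delivery work when fed worms are flat. Increasing the odor to 10⁻³ is unlikely to help. Flat traces do not exclude undetectable signals or prove an inability to smell.

If starvation brings wild type up to the mutant's level while the mutant responds in both states, pursue feeding-state regulation. If a difference remains between starved groups, compare their concentration-response curves before paying for a receptor search. Should you change the pulse length, neuron or indicator, repeat the fed and starved comparison.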